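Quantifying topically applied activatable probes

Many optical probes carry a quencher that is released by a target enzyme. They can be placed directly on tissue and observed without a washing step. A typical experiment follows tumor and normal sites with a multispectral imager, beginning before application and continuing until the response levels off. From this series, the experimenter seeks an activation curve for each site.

Without a wash, unreacted probe stays in view and contributes light. A library with only one dye entry reads most of that light as product. Removing a starting value helps only while the contribution is steady: accumulation exaggerates activation, whereas runoff and consumption conceal it. When the two forms differ spectrally, however, each can be estimated at every time point.

**Build the library.** Use one set of instrument settings throughout. For Cy5, readings every 10 nm between 630 and 850 nm are adequate. Obtain specimen autofluorescence and bare stage from an image made before application. Next comes the reference that matters most, intact probe on skin or other nonactivating tissue, recorded the moment it is applied and compared with a tube sample. Tumor is unsuitable because conversion can begin within a minute. Record activated probe over tumor at its maximum, roughly half an hour later. Correct both probe references by subtracting their own tissue backgrounds.

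**Calculate the curves.** Once acquisition ends, use the same library at all times to solve

I(λ,t) = a(t)·Activated(λ) + u(t)·Intact(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ),

with every coefficient at least zero. Total a(t) across each site, deduct the total before application, and plot the result per unit treated area. Normalize also to applied volume if it varies. Never combine these values with washed measurements, which may be only about half as large.

**Test the result.** The difference between peak-normalized probe references must exceed that between replicates. Treated skin should be assigned to the intact component, while activated signal grows in tumor. An excess of inhibitor should suppress that growth, helping to exclude solvent and concentration effects.

**Know the limits.** This approach rests on little evidence across probes and instruments, and its gain in accuracy is uncertain. Judge its effect by solving with and without u(t). Indistinguishable references or unstable weights call for one dye spectrum, baseline subtraction and an inhibitor control.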